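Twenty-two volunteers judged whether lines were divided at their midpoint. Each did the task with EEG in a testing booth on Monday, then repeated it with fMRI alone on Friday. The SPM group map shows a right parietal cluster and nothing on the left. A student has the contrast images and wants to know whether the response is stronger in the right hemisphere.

Test the difference between hemispheres directly.

**1. How is that done?** Average each volunteer's contrast values in homologous parietal regions with matched coverage, then run a paired test. Significance on just one side does not establish a difference.

**2. When could EEG explain an empty region?** Equipment worn during scanning can darken cortex until SPM masks it out, leaving it untested. That possibility calls for inspecting masks and mean images first.

**3. Does that apply here?** No. The EEG was recorded on another day, so the ordinary analysis can proceed without intensity correction.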